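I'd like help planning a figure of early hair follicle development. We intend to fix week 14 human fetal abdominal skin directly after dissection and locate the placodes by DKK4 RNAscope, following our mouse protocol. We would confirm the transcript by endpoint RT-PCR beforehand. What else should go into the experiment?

Your skin is human and uncultured, so expect essentially no DKK4 staining, even with an RT-PCR band. Locate placodes by co-staining for EDAR, and include a negative control probe.

To validate the DKK4 probe, culture spare pieces on filters for about 20 hours at 37°C in DMEM with 5% fetal bovine serum, 250 ng/mL WNT3A and 500 ng/mL RSPO2, alongside vehicle controls. This works in week 12 scalp.

Read native expression from uncultured sections only. If their EDAR-positive placodes are blank while stimulated pieces stain, report DKK4 as below in situ detection.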